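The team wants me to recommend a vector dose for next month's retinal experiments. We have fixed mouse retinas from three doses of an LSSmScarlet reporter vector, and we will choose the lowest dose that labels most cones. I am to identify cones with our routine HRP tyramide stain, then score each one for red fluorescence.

My recommendation depends on weakly expressing cones staying visible. The routine peroxidase block threatens that, because even 0.3% hydrogen peroxide can abolish LSSmScarlet fluorescence within 15 minutes. Transduced cones would score as negative, and I could recommend far more vector than we need. I will drop the block and the HRP detection, and label cones with a far-red conjugated secondary. Before comparing doses, I will image one spare section before and after staining at identical settings, alongside a buffer-only section, to confirm that the dim cones remain detectable.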